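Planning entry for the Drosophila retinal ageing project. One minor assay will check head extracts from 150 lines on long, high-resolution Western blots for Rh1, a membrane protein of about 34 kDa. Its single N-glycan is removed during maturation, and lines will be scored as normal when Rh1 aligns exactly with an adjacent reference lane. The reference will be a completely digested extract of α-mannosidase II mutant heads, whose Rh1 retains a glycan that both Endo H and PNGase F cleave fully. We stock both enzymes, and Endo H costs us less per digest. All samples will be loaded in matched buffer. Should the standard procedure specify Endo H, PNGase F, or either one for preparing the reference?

It helps to start with what each enzyme leaves on the protein. PNGase F removes the whole glycan and converts the attachment asparagine to aspartate, changing the polypeptide mass by about one dalton. Endo H cuts between the two innermost sugars, leaving one N-acetylglucosamine of about 203 daltons attached. Both digests can therefore be complete and still give different products.

Usually that difference would not matter, since it is only about 0.6 percent of a 34 kDa protein. Here, though, the gels are long and normal means exact alignment. A rough estimate from mass alone puts the shift at a few tenths of a millimetre, and sugars can slow a protein more than their mass suggests. Taking mature Rh1 to have lost its glycan, as stated, an Endo H reference risks sitting slightly above it. Normal lines could then look misaligned, while a line retaining a tiny sugar remnant could look normal.

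We should ask whether PNGase F brings a comparable problem. It cannot remove insect glycans carrying core α1,3-fucose, but we already know it cleaves this mutant's glycan fully. The new aspartate adds a negative charge, which can occasionally affect migration, although bound SDS normally overwhelms such a small change. Salt and detergent differences could also move bands, but the matched loading buffer takes care of those.

That leaves price as the argument for Endo H. Only the reference is digested, rather than all 150 extracts, so the saving is small, whereas any offset in that reference would affect every score.

Specify PNGase F for preparing the reference. I am fairly confident it gives the closer match to mature Rh1. The sugar left by Endo H might not produce a visible shift, but that risk is not worth the small saving.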